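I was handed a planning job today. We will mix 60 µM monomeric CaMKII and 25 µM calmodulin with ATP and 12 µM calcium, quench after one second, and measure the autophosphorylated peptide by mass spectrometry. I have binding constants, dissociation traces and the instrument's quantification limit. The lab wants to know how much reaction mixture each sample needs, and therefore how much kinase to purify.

The volume is the amount we can quantify divided by product concentration and recovery, so everything rests on my predicted yield.

I could calculate fully loaded calmodulin at equilibrium and let that activate the kinase. But we have less than one calcium ion per calmodulin. The N-lobe releases calcium quickly and the C-lobe fills slowly, so they will probably seldom be full together. That calculation could run about a hundredfold high, leaving my samples far too small. Ignoring partly loaded calmodulin pulls the estimate down only severalfold, which would not rescue me.

I will integrate mass-action equations for zero, one or two ions per lobe, both free and kinase-bound, conserving total calcium. Affinities must agree around every binding cycle. Paired subunits will phosphorylate at about 1 per second with full calmodulin, and 10 to 20 times slower with one loaded lobe. Fully loaded species must never total more than 3 µM.

I will sample uncertain parameters and budget from the low yields. These expectations lack experimental validation, so a pilot quench comes before the large purification.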